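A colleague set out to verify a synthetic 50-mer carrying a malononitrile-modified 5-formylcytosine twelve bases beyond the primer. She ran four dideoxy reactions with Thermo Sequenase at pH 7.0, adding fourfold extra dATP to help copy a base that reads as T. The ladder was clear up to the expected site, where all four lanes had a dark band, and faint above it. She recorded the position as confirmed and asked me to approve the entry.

I would repeat this before approving it. A band shared by all lanes suggests pausing and does not identify a base. The enzyme can put A or G opposite this adduct, and it pauses after A, so her supplement encouraged the stop.

The essential correction is to reverse the ratio to 37.5 µM dATP and 150 µM dGTP, keeping dCTP and dTTP at 75 µM each. An estimate based on KlenTaq puts A insertion near 85% for her mix and 30% for this one, although those are not stall fractions.

She should give 3 pmol primer, 4 pmol template and 2 U enzyme two hours at 60 °C in 10 µL. Separate tubes receive ddATP at 1.125 µM, ddGTP at 4.5 µM, ddCTP at 2.25 µM or ddTTP at 3 µM. Because ddGTP can make the adduct resemble C, confirmation requires a strong band with 112.5 µM 3,7-dideaza-ddATP beyond that in a terminator-free control.

Validation is limited, so she should check that control for improved full-length product. A weaker pause may persist.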